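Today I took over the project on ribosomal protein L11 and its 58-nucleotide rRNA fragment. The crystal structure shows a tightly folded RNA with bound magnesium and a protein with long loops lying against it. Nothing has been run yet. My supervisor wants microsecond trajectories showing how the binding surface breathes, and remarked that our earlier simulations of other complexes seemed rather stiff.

Most people would reach for O3P, since fixed charges tend to overstabilize electrostatic contacts and this water adds polarization cheaply. With ff19SB/OL3, however, it can disorganize the protein over hundreds of nanoseconds. I might get plenty of motion and learn nothing about breathing.

OPC is the next obvious choice, yet it can undo interfaces and elaborate RNA folds in microsecond runs. My plan therefore rests on comparing two fixed-charge models.

1. I'll list the weak points, namely the loops, chain ends, magnesium sites and RNA tertiary contacts.
2. I'll prepare ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. The second tends to bind more tightly and may better protect this RNA's many 2′-OH contacts.
3. Both boxes get restrained structural metals, at least 10 Å of padding and 0.15 M salt with the appropriate ion parameters.
4. After minimizing, I'll equilibrate with restraints on the whole solute, then heavy atoms, then the backbone, and then with only the metal restraints left.
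5. I'll start four 500 ns replicas of each. For OPC I can use NPT at 310 K with hydrogen mass repartitioning and 4 fs steps.
6. I'll examine protein and RNA RMSD separately, along with metal distances, residue fluctuations and principal component loadings. If a leading component sits mostly on a terminus, I'll view it for unraveling before calling it sampling.
7. I'll count interface hydrogen bonds at under 3.0 Å and over 135°, and again at under 3.5 Å and over 120°, comparing only counts made the same way.
8. I'll extend the runs while still watching interface and tertiary contacts, because a clean first 500 ns guarantees nothing.

These warnings rest on few systems, and a stable trajectory need not be accurate. If the setups disagree, I'll say so. If I simply need more conformations, I'll try enhanced sampling with fixed charges.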